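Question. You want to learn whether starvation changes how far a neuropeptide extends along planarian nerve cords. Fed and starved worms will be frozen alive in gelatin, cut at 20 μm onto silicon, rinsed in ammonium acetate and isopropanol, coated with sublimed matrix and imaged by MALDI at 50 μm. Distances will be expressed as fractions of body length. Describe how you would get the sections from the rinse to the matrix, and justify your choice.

Model answer. Starved worms shrink, but scaling to body length allows for that.

The harder problem is that a soft, unsupported structure must be wetted and then dried while keeping its shape. Such structures can split as liquid evaporates from them, probably because the curved liquid surfaces in their pores pull on the walls. Slower evaporation leaves that pull in place.

Here the structure is unfixed worm tissue, and the liquid is the last rinse. A break across a cord could be read as the place where the peptide stops, shortening the measured extent. If one group broke more readily, the damage would pass for an effect of diet.

Rinsed planarian sections crack under both a nitrogen stream and a desiccator, enough to matter at 50 μm. I would therefore use supercritical CO₂, which avoids a liquid–gas boundary, reduces cracking and leaves neuropeptides detectable and localized. After 10 s in ice-cold 150 mM ammonium acetate and 30 s in isopropanol, I would submerge each section, still wet, in isopropanol in a critical point dryer. I would fill slowly with liquid CO₂, purge for 4 min or until the solvent was gone, and hold above 1200 psi and 31 °C for 4 min. I would then bleed slowly to 550 psi with the chamber warm, vent, and check the cords against photographs taken before rinsing.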